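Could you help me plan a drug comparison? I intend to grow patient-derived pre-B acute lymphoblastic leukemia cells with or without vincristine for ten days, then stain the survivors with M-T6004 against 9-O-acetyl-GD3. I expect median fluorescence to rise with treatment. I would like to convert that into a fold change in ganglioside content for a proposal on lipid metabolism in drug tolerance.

Get that fold change from lipid extracts. M-T6004 also detects numerous proteins on blots of pre-B leukemia cells, including a band near 100 kDa that contains nucleolin, probably because they carry similar O-acetylated sugars. Proteins may therefore supply an unknown part of your fluorescence, and of any rise in it.

Divide each harvest three ways. Stain one portion as planned. Extract lipids from the second, matching viable cell numbers and avoiding alkali, which removes O-acetyl groups. Try mass spectrometry with an internal standard to identify the ganglioside and compare amounts.

Blot the third portion, and treat replicate strips with active or inactive 9-O-acetylesterase before adding M-T6004. Include an isotype control, and verify acetyl removal with a 9-O-acetyl sialic acid probe. Bands lost only with active enzyme are O-acetylated proteins that could add to the staining.

Even a confirmed ganglioside need not account for all the fluorescence. Present the flow result as a change in M-T6004 reactivity, and base the proposal's claim about lipid metabolism on the extracts.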